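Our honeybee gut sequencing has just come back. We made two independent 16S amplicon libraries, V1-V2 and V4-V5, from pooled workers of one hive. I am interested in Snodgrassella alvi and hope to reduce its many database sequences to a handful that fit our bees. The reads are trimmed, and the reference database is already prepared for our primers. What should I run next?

The natural move is to load both libraries into SMURF and accept the combined answer, expecting the second region to weed out candidates from the first. Yet the program is fitting read abundances. When one primer pair overamplifies S. alvi, references predicted to work only with that pair can gain weight, and erroneous reads can lend weight to lookalikes. Despite an average benefit, combining leaves plenty of species less resolved than their better region does. How often is poorly established, so test your own case.

Alongside the combined analysis, analyze the complete V1-V2 and V4-V5 libraries individually under the same options. Within each analysis, find all S. alvi groups and distribute each one's frequency uniformly over its sequences. Normalize those weights so that they add to one, call them p, and evaluate exp(−Σ p ln p).

Whichever analysis gives the smallest effective number of candidates supplies your interim list, although you should report all three numbers. Before trusting it, verify the candidates against reads from both regions and, if available, a cultured isolate's full-length Sanger sequence.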